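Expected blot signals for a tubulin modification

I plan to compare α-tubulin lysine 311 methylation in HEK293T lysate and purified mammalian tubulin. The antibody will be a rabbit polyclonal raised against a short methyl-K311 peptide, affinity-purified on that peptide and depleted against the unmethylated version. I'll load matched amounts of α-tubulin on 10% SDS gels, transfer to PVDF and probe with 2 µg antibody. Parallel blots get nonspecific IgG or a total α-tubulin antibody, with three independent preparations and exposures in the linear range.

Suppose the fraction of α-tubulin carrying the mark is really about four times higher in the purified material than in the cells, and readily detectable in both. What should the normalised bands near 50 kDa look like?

Within the linear range, the methyl-K311 signal divided by the total α-tubulin signal is proportional to the fraction of tubulin carrying the mark. Matched loading and SDS denaturation make the epitope similarly accessible in both samples.

Tubulin is abundant, so binding to the unmethylated protein is worth considering. It would add similar background to both lanes and pull the ratio towards one. However, depletion against the unmethylated peptide removes the antibodies most likely to do this, and the mark is readily detectable in both samples. As a rough illustration, residual binding equal to a tenth of the true lysate signal would only reduce the ratio from 4 to 3.7. Erasing the difference would require background to dominate, which is unlikely with this purification.

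Expect a band near 50 kDa in both samples, similar total α-tubulin bands, and little or nothing at that position with nonspecific IgG. After normalisation, the methyl-K311 band should be about four times stronger in purified tubulin than in HEK293T lysate.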